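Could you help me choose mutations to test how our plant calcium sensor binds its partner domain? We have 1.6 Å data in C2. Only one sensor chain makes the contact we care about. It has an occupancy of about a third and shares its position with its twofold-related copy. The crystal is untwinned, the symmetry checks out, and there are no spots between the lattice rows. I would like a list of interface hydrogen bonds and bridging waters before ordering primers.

A contact list drawn up now could credit your chain with its mate's side-chain density and waters, sending you after the wrong residues. Rebuild first in an artificial threefold supercell. Triple the axis allowing clash-free alternation, reindexing as (h, k, 3l) for c. Use full occupancies, including this sensor once and ordered chains three times, kept identical. Above all, extend your free-R flags to unmeasured reflections, so REFMAC5 fills them in and separates the copies. Because that map favors your model, collapse to the real cell at 0.33, refine and check difference density before listing contacts or depositing.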